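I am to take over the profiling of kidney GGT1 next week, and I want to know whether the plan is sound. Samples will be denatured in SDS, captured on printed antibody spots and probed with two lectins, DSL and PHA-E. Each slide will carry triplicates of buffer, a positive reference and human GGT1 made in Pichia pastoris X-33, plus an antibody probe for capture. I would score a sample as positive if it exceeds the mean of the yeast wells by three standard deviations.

The part I need to think about is the yeast protein, since every call rests on it. Having only high-mannose N-glycans in its profile would not be enough to make it a negative. ECL, GSL-1 and EEL are all described as galactose-specific, yet they can bind this very material on sandwich arrays. When that happens, the cutoff rises and real positives can disappear beneath it.

But none of those lectins is on my slides. I have DSL and PHA-E, and although their ligands contain galactose too, neither binds this yeast form of GGT1 on arrays or blots. It is a valid negative for both, and I have no reason to spend time making a digested substitute.

Labs differ in what they see with yeast controls, so I will look at each lectin's own control wells, as I would on any run. The layout already lets me confirm comparable capture, yeast at buffer level and a clear positive. I will repeat that with each new lot. The plan is sound, and I will run it as written.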